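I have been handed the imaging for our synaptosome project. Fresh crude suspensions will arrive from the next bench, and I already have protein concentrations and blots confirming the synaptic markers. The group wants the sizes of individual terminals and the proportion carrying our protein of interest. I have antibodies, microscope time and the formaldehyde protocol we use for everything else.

I need each spot to be one terminal. Our usual protocol undermines that, because formaldehyde clumps floating synaptosomes even after a short, cold exposure and glycine. Its reversible chemistry probably escapes full quenching. Could I just discard big blobs? That would leave false pairs and might bias my sample.

So I'll use EGS, ethylene glycol bis(succinimidyl succinate), whose leftover reactive groups can be permanently inactivated. Tris would consume it, so I'll resuspend in ice-cold PBS. After one pass through a 27-gauge needle, I'll add fresh EGS in dry DMSO to 2–2.5 mM, wait 10 minutes, and quench with 50 mM glycine for 30 minutes at 4°C. Being negatively charged, the terminals will bind polylysine-coated glass over an hour. I needn't spin or crosslink them onto it.

The evidence for better dispersion is qualitative, so I'll compare against unfixed material at equal density, and validate our antibodies. That still misses aggregates formed before fixation. I'll keep pelleting and waiting minimal, and look for VGLUT1/VGAT double positives before believing any colocalization, since those markers rarely share a terminal.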